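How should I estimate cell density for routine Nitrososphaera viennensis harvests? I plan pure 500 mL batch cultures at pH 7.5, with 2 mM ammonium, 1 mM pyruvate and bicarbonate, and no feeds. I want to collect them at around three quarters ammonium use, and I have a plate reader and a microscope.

Best answer: Defined media invite the question of whether a minor ingredient will limit performance. Retinal cells in fuel-free buffer, for instance, lose their nitric oxide response to red light, possibly because respiration goes unsupported. Your organism consumes pyruvate in scavenging peroxide, and when ammonium far outstrips it, cells can plateau while nitrite rises, probably from that shortage.

That requires an undersupply, however. The working recipe is one pyruvate per two ammonium, and yours meets it.

Use nitrite in the usual way. During early growth, divide the increase in cells by the increase in nitrite, expecting roughly 3–3.5 × 10⁷ cells/mL per mM. Then harvest at 1.5 mM nitrite, or about 5 × 10⁷ cells per mL.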